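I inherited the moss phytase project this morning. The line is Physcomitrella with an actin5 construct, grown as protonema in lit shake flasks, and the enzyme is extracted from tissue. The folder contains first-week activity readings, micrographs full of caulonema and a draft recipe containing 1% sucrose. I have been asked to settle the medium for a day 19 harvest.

A quick approval would mistake a promising first week for a good harvest. With this promoter in the light, 1% sucrose can wipe out most of the product over two to three weeks. Switching to glucose risks a similar loss without extra growth. I cannot rely on the micrographs either, because sugar and auxin both produce caulonema while pushing protein levels in opposite directions.

So my baseline will be Knop without sugar, with microelements and 1 g/L MES at pH 5.5, seeded at about 100 mg dry weight per litre. I need triplicates with and without 10 µM 1-naphthaleneacetic acid, trying early auxin addition first and later dates alongside.

I will track phytase, nitrate and biomass until day 19. Since auxin may cost me tissue, I will multiply activity per gram by harvested fresh weight, and move the harvest if the peak comes sooner.

The sugar warning comes from a single line and protein, so ours could differ. Sucrose gets back in only if it beats my baseline over the full run.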